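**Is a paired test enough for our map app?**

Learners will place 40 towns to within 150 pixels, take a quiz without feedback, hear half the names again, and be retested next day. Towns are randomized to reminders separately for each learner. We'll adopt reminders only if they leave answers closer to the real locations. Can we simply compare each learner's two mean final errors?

**Top answer**

Prior familiarity with some towns won't systematically bias the comparison, since you randomize them.

The forgiving pass mark is more interesting. Learners tend to retain their near misses, and reminders probably steady those. When the aim is to detect that steadying, distance from the truth can hide it, and one measures movement from the earlier answer.

Your decision, however, rests on correctness. Reminders may well fix a town firmly in the wrong place, but any steadying that leaves answers no closer to reality fails your adoption rule. Final error measures exactly what you need. Take each learner's unreminded minus reminded mean error, run the paired test, and report the difference with its confidence interval.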